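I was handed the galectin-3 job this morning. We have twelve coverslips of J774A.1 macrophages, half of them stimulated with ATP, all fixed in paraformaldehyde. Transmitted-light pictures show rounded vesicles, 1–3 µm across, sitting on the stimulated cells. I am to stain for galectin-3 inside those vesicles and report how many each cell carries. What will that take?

The antibody must get in while the vesicles stay put. Our usual 0.1% Triton X-100 is out, since even 0.01% SDS with 0.004% Triton can knock them off fixed cells. I'll use 0.0015% SDS with 0.0006% Triton in PBS for 8 minutes at room temperature, give one gentle wash, and omit detergent afterward.

I could still lose about half, so my numbers will be minimums. The recipe has little validation, so I'll also compare transmitted-light counts after staining with the pictures we already have.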